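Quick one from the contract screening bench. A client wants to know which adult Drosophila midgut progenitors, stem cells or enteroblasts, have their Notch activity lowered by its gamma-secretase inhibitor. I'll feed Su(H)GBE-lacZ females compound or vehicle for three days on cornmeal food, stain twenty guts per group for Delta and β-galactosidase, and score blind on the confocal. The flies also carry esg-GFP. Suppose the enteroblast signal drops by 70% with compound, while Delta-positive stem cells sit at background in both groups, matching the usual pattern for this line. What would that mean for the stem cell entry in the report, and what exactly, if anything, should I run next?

Your reporter earns its place in the midgut by picking out enteroblasts, where Notch signalling is strong. It can show inhibition there because the vehicle signal sits well above background. Stem cells mostly send the Delta signal, but they also carry the receptor and may have weak Notch activity that this reporter misses. With vehicle already at background, an unaffected stem cell and a completely inhibited one would look identical.

The enteroblast result answers several other worries. A 70% fall argues that the flies ate the compound, that it reached the gut, and that three days was enough despite the persistence of β-galactosidase. Blind scoring of twenty guts is adequate, and esg-GFP lets you find progenitors without relying on lacZ. None of that establishes sensitivity in stem cells, and more guts would only measure the background more precisely.

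Since the client asked about both cell types, the gap needs a measurement with room to fall. Endogenous E(spl) transcripts respond directly to Notch, turn over quickly and can be counted by single-molecule FISH. Keeping the tissue intact also helps you assign them to the right cell, whereas a few contaminating enteroblasts could account for an entire decrease in sorted stem cells.

Timing matters for that measurement. Sustained Notch inhibition makes daughters that would have become enteroblasts retain Delta, so after three days your stem cell category risks containing different cells in the two groups. About a day of feeding should limit that while allowing short-lived transcripts to decline.

Report stem cells as "not determinable: reporter at background in vehicle controls." I am sure this assay cannot show they are spared. Next, run single-molecule FISH for E(spl) transcripts in Delta-positive, esg-GFP cells after 24 hours of compound or vehicle, with enteroblasts as the positive control. Make a stem cell call only if their vehicle counts exceed a negative-control probe, which they may not.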